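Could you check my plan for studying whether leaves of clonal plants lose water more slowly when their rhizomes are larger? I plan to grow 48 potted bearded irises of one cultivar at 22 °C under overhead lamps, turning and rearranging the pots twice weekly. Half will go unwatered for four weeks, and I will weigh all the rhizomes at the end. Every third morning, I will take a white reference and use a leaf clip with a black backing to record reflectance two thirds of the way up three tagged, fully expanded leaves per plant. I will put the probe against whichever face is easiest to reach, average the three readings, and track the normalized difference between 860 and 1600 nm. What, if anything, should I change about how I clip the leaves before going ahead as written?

Does it matter that I would clip whichever face is easiest to reach? In many plants it would, because the upper and lower faces differ in tissue structure and reflectance. Bearded iris leaves, however, stand upright and are unifacial above the sheathing base. Both faces correspond to the same developmental surface and have essentially the same anatomy. Two thirds of the way up, I would be in that part of the blade.

Could the lighting make the faces differ anyway? Persistent illumination from one side might, but the lamps are overhead and the pots are turned and rearranged twice weekly. Neither face should be consistently favoured, and any small remaining difference should add scatter rather than track treatment or rhizome size.

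Could the backing or stray light mislead me? The clip excludes ambient light, and the black backing minimises the return of light transmitted through the leaf. That remains true as the leaf dries, while the white reference at each session handles changes between days.

Would repeated clipping itself cause drying? Rubbing the wax or bruising the blade is conceivable, but these are brief contacts with sturdy leaves three days apart. The watered plants receive identical handling, so they would reveal any appreciable drift from that cause.

Might I confuse position or leaf age with water loss? Tagging fully expanded leaves and measuring at the same height and time of day keeps those comparisons steady. Tip dieback could eventually reach the measured region under drought, but that would be part of the drying response. The index also suits the purpose, since water absorbs appreciably at 1600 nm and very little at 860 nm.

So would I change anything about the clipping? No. I expect the two faces to give practically interchangeable readings, and I am confident enough in that to go ahead as written.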